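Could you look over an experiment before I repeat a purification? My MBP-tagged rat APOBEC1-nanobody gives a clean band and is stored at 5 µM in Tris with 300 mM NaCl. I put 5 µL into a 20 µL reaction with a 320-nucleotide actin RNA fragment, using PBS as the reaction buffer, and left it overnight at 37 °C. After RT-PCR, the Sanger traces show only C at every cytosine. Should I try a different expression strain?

Keep the preparation and lower the salt first. PBS probably suppresses this enzyme, and your stock alone contributes 300 × 5/20 = 75 mM NaCl, enough to erase Sanger-visible editing. Concentrate it to 24 µM and add 1 µL. Replace PBS with 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor, bringing total NaCl to about 20 mM. Incubate for 16 hours at 37 °C, then expect T/(C+T) of only about 25%. Findings vary among labs, so test 20, 50, 75 and 150 mM beside a no-enzyme tube.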